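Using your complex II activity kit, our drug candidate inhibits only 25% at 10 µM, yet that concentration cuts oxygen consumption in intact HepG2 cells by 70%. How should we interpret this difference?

Most likely, your compound reduces respiration mainly through another target, such as complex I or III. Alternatively, cells may concentrate it or form a more active metabolite. The assay could also understate inhibition if its succinate or quinone competes with your compound, so try less substrate where the protocol allows. To avoid added quinone altogether, measure succinate:cytochrome c reductase in freeze-thawed cells, then repeat with glycerol-3-phosphate as substrate, where similar inhibition points to complex III.

To distinguish these, measure ADP-stimulated respiration in permeabilised HepG2 cells using pyruvate/malate, then separately succinate/rotenone. Inhibition of only the first suggests complex I or substrate supply, and only the second suggests complex II. If both fall, look downstream, where rescue by FCCP implicates ATP synthesis or nucleotide transport. If neither falls, suspect metabolism or toxicity, and check viability at the same exposure time.

Marked succinate accumulation in treated cells would be good supporting evidence for complex II inhibition.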